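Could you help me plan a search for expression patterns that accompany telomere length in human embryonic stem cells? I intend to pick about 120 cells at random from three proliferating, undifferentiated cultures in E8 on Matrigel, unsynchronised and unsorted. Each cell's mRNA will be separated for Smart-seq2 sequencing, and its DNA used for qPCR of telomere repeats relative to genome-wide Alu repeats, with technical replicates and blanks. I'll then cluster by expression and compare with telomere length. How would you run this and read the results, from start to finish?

Telomeres and Alu repeats both double during replication, so their ratio largely cancels DNA content. Cell cycle stage will shape expression, but differences in replication timing should shift the ratio only modestly and temporarily, so unsynchronised cultures are fine.

Pick healthy single cells, separate mRNA from DNA promptly, and balance cultures across plates with a shared reference DNA. Exclude cells with poor libraries or discordant qPCR replicates. Normalise, cluster, and annotate clusters with pluripotency, differentiation and cycle markers. Compare telomere ratios between clusters, then test genes against continuous length, including culture and cycle score as routine covariates and controlling false discoveries. Patterns recurring in all three cultures are your candidate correlates of telomere length.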